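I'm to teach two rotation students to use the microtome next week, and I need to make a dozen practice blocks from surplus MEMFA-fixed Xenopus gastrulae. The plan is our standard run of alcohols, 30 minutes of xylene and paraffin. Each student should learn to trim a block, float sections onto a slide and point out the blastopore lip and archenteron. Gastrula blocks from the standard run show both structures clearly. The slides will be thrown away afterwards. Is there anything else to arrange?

The clearing time catches my eye, since bench experience is that yolk-rich early Xenopus embryos cut better after 12–16 hours in xylene, despite its reputation for making tissue brittle. That would matter if I needed better sections than a short clearing gives me. But these students only have to handle a block and find two structures, and our ordinary blocks already show both. Better sections would add nothing to the exercise. I'll make the dozen blocks with the standard 30 minutes of xylene and book the microtome.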